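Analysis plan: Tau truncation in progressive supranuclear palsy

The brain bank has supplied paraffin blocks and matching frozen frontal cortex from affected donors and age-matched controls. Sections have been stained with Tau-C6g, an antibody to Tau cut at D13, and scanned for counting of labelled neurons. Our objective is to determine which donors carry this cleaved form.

Classify donors by denaturing western blot of the frozen cortex, using Caspase-6-digested recombinant human Tau as the standard. Score a donor positive only for a Tau-sized Tau-C6g band absent from undigested recombinant Tau and Tau-knockout mouse brain. Report neuron counts as immunoreactivity only, because this antibody stains paraffin sections of mouse brain lacking its epitope. Evidence in human tissue is thin, so check whether preadsorption with cleaved Tau removes our staining. Record donors without a band as inconclusive, since even blots can miss cleaved Tau from brain.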